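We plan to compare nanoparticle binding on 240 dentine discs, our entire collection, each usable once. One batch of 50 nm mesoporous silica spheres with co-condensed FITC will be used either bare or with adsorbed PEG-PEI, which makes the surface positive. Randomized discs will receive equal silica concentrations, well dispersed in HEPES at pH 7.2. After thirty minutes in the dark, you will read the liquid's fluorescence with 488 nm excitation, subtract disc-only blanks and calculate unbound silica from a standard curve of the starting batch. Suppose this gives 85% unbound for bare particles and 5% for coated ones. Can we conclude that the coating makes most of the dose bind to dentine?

Your assay counts any fluorescence missing from the liquid as silica on dentine, so the conclusion depends on what else could remove that signal. Using one batch equalizes the initial labeling, co-condensation limits dye leakage, and darkness makes bleaching negligible. Randomization handles variation between discs, while the blanks remove fluorescence released by dentine.

The coating step, however, changes the particles after they have parted from your calibration material. Fluorescein responds to its local environment, and a dense polyamine layer can alter its protonation or quench it even in buffered liquid. Equal silica concentrations therefore need not give equal signals. I cannot predict the net direction, since PEI could also brighten the dye by favoring its dianion. Dimming alone would have to be seventeenfold to explain your result, which is a lot, but smaller changes would still bias the percentages.

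Next, the suspension meets pipette tips and a vessel as well as the disc. Positively charged particles can adsorb strongly to glass and many plastics that bare, negative silica largely avoids. Good initial dispersion makes settling of 50 nm spheres negligible over thirty minutes, but does nothing to prevent this loss. Depending on the dose and wetted area, the walls could take a large share. Neither disc-only blanks nor the starting batch's curve would reveal it. For illustration, fourfold dimming combined with 80% loss to the walls would read as 5% unbound with nothing on the dentine.

Stronger binding to dentine is chemically plausible, but these readings alone would not show that most of the dose went there, and you risk spending an irreplaceable collection on an ambiguous result. Before using any discs, make a separate standard curve for each formulation at known silica mass. Also run both through the complete procedure without discs, changing vessels if recovery is poor and retaining those controls in the main experiment. If the coated particles still disappear only when a disc is present, you can reasonably attribute that loss to the dentine.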